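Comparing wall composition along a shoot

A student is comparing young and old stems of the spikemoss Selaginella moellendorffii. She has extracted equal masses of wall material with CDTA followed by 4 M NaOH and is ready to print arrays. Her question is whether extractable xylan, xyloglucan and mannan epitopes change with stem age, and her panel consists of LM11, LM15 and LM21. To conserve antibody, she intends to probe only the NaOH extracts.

Array signals arise when a solvent releases a polymer from the wall and an antibody binds it on the membrane. A blank spot may therefore mean that the polymer went into another extract or stayed in the residue.

This matters when pectin is profiled in spikemosses. Their homogalacturonan, galactan and arabinan epitopes emerge mainly in NaOH, so the customary pairing of pectin antibodies with CDTA misses most of the signal. Even JIM5 belongs on their alkali extract, although alkali removes methyl esters.

The student's three antibodies, however, all recognize hemicelluloses. In this spikemoss, those signals occur almost entirely in NaOH, just as convention predicts. Probing CDTA would spend antibody for little information, and her plan is sound.

She should print a dilution series of each NaOH extract, probe with the three antibodies and subtract background. For each antibody, she then compares young and old stems using unsaturated spots that represent equal starting wall mass. She reports the results as semi-quantitative differences in extractable epitopes.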